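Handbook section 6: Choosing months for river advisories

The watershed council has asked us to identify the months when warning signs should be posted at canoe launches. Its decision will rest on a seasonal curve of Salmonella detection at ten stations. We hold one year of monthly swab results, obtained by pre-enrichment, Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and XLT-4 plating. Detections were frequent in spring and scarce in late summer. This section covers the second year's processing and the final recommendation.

The curve is useful only if its low months reflect the river. RV and TT can both fail for months while the pre-enrichment contains culturable Salmonella. Allow for missing roughly a tenth to a fifth of positives overall, and more in bad months. Perform all culture at BSL-2.

1. Shake each swab in 100 mL buffered peptone water containing 40 mg/L novobiocin for 20–24 hours at 42°C, so that sparse cells multiply.
2. Add 1 mL to 10 mL TT and 0.1 mL to 10 mL RV. Incubate for 20–24 hours at last year's temperatures to preserve comparability.
3. **Streak every pre-enrichment directly onto XLT-4 that day.** This matters most, because it recovers cells that neither broth supports. If streaking must wait, refrigerate the culture, accepting possible losses.
4. Streak each incubated broth onto its own XLT-4 plate, since direct plating may miss what the broths find. Keep all plates at 37°C and inspect them at 24 and 48 hours to catch slow colonies.
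5. Purify up to three suspects and confirm by agglutination or PCR, because other bacteria can look similar.
6. Accept a confirmed isolate from any route as a positive, even if serotyping later fails. Enter "not detected" only after every route is negative.
7. For each month, divide the positives missed by both broths by all positives. A high fraction marks a period of poor broth recovery.
8. Draw the second year's curve from broths alone and again from all routes. If the late-summer dip fills in, it reflected culture failure. Compare years using broth results only, since an added route can mimic an increase.
9. Base the recommendation on the curve from all routes, so that signs do not come down merely because the broths failed.

The evidence behind this precaution is narrow, and gains may differ with incubation temperatures and pre-enrichment medium. Step 7 supplies our own figure.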